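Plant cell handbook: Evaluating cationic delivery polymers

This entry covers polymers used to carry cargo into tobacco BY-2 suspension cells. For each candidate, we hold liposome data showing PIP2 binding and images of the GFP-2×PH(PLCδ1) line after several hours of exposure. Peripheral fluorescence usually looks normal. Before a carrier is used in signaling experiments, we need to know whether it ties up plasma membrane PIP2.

1. Treat normal fluorescence as inconclusive. With a full supply of PIP2, the sensor may hold its place against a polymer that nevertheless disrupts signaling.
2. Introduce a weak, inducible PIP2-consuming enzyme, such as an attenuated 5-phosphatase, to shrink that supply. Make a catalytically inactive line to control for expression.
3. Titrate induction until peripheral labeling is clearly reduced but still common. Take the most care here, because severe depletion hides any further effect.
4. Expose both lines to polymer or vehicle. Score over 100 cells per group in three or more runs, so that variation is visible.
5. Calculate vehicle minus polymer labeling for each line. Flag carriers that cause a greater loss with active enzyme, as sequestration predicts.
6. Compare growth without the sensor, at an induction level that is harmless alone. Extra inhibition by polymer in the active line provides independent support.
7. Assay total PIP2, since lipid destruction could give the same pattern.
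8. Validate the setup with neomycin in lines lacking nptII resistance, because the supporting evidence is limited to that compound in yeast.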